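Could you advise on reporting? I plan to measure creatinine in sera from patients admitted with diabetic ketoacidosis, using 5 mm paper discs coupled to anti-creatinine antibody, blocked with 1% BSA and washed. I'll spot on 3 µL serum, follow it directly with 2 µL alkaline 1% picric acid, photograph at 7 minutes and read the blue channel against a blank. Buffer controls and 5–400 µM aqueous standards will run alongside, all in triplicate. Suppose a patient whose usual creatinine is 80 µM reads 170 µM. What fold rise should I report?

The colour comes from the Jaffe reaction, and with no wash after the serum, everything in it meets the picrate, so the antibody adds no selectivity. Could other constituents contribute enough to matter? In ketoacidosis, yes. Acetoacetate reaches millimolar levels and reacts with picrate, while high glucose and serum protein add colour over seven minutes. Your aqueous standards and buffer controls contain none of these. Together they could plausibly explain much or all of the extra 90 µM, although dehydration often raises creatinine in these patients too.

So I wouldn't report the apparent 2.1-fold rise. Remeasure that serum by an enzymatic assay or LC-MS, and calculate the fold change from that.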